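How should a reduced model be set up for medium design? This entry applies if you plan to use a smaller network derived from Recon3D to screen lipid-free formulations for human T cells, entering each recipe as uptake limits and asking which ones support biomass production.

Open sinks can make inadequate recipes pass. In Recon3D 3.01, a triglyceride source conceals an inability to make generic acyl groups.

Maximise your model's biomass on your medium with sinks and demands closed and no expression limits. If it grows, start screening. Otherwise, temporarily open only the triglyceride source. If that fails, seek another missing nutrient or blocked precursor. If growth returns, close the source and first try reversibly pooling one each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA into four Rtotal-CoA, with Rtotal, Rtotal2 and Rtotal3 made interconvertible.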